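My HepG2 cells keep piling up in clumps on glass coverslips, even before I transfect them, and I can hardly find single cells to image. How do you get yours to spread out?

Coat the coverslips with collagen I and seed a true single-cell suspension. HepG2 cells attach poorly to bare glass and stick to each other instead. They will always form some islands, so aim for small, flat ones in which you can distinguish each cell.

I'd work through these in order:

- Cover clean, sterile coverslips with rat tail collagen I at about 50 µg/ml in 20 mM acetic acid for an hour at room temperature, then rinse three times with PBS. Fibronectin at 10 µg/ml is a good alternative, while poly-lysine helps attachment more than spreading.
- Rinse the cells with calcium-free PBS and trypsinize for 5 to 7 minutes at 37°C. Avoid knocking the flask, which releases sheets. Add medium, pipette 10 to 15 times with a P1000, and pass them through a 40 µm strainer. Stubborn clumps usually yield to two or three gentle passes through a blunt 21-gauge needle.
- Start at about 20,000 to 30,000 cells per square centimetre, or roughly 100,000 per well of a 12-well plate. Try half and double that alongside.
- Rock the plate back and forth and side to side, because swirling collects cells in the middle. Leave it level for 15 minutes before moving it to the incubator.
- Transfect the next day and fix 24 to 48 hours later, before the islands thicken.

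To see which step matters, look just after plating and again the next morning. Clumps at the start mean incomplete dissociation, whereas single cells that gather into balls overnight point to the surface. Mounds that only appear after several days mean too many cells or too long in culture.

If they also pile up badly in the flask, split at 70 to 80% confluence for a couple of passages, or thaw an earlier vial and test for mycoplasma. For imaging, the cells at island edges are usually flattest, and phalloidin helps define their borders. If your question allows another line, Huh7 cells spread much more readily.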